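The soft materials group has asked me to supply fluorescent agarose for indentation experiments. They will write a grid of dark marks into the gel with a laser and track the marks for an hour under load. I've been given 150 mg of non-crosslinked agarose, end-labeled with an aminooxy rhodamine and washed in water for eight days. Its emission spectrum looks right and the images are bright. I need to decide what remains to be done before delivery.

Their marks will follow the polymer faithfully only if the dye is anchored. Eight days in water doesn't guarantee that, however clean the washes, since agarose can hold unreacted dye for weeks. That dye would drift into the marks and fade the grid.

I'll keep a little as a positive control. The remainder gets rinsed and completely dissolved in 20 mL DMSO, protected from light. I'll precipitate it with acetone, collect and rinse the solid, and give it a night in 200 mL acetone. Then come rinses with 50 mL water and 100 mL acetone, and two days of air-drying.

Before delivery I'll measure fluorescence recovery after photobleaching in an unloaded 1.5% gel under water. Several 10 µm spots get 500 seconds each, and one gets two hours. The share of bleached intensity that eventually returns estimates the mobile fraction, and I want zero within noise. Recovery, or a spot that resists bleaching, sends me back to DMSO. Support for this cleanup is limited to a couple of dyes, so I can't skip checking our rhodamine.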